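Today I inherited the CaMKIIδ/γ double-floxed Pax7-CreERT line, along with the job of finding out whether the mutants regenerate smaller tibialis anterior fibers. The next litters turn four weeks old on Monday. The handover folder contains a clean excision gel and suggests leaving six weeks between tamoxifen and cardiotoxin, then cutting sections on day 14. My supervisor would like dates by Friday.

Six weeks sounds generous, but what would clear the kinase from a cell that isn't dividing? CaMKII can linger in quiescent satellite cells for three months or longer. The support for that is thin, yet my gel only describes DNA, and I could easily end up with a false negative. I need to make those cells divide and rebuild the muscle first.

Counting from Monday, all groups will get tamoxifen on six successive days and weekly through week 8. Then comes cardiotoxin, purely for depletion, and eight weeks of healing.

Week 16 is my decision point. I'll blot myoblasts from a parallel cohort's injured muscles beside Cre-only controls. A surviving band means pausing to look for fibroblasts or unrecombined cells. If it's gone, I'll injure the same tibialis again and measure whole sections at week 18.

I'll budget six to eight mice per group, plus that cohort, for a reduction of perhaps 10–15%, though this muscle may behave differently from gastrocnemius. Week-16 fiber areas and Pax7 counts will flag carried-over deficits. Any phenotype could reflect CaMKII loss in the growing fibers themselves.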